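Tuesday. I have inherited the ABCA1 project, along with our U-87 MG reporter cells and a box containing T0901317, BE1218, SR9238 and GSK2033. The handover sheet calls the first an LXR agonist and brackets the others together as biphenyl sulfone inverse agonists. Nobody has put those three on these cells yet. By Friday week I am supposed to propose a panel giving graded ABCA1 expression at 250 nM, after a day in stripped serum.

I could copy that bracket into my design, but it only tells me what the compounds resemble and what people have called them. Similar ligands can assemble different coregulator complexes. BE1218 can be a partial ABCA1 activator in astrocytoma cells, with SR9238 and GSK2033 falling below baseline. I'll pencil it in as intermediate, though the evidence is sparse and earlier reports disagree.

What I really need is a sign for each compound in our cells. I'll titrate up to 1 µM in our medium, including vehicle and making sure T0901317 levels off. Then I'll compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). The value at 250 nM sets the panel, with inducers above zero and suppressors below. If two overlap within replicate error, I won't order them.

For support, I'll request TR-FRET for SRC1 recruitment to both isoforms, looking mainly at LXRβ. Even full recruitment won't promote a partial inducer to the top group. Corepressor release would fool me, because SR9238 does that too. Finally, I'll check endogenous ABCA1 RNA and viability before sending the proposal.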